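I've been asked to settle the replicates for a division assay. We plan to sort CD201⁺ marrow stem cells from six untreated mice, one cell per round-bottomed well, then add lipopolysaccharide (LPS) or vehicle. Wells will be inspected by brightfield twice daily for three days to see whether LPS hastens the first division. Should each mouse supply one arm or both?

I'm choosing cells by a surface marker in an experiment about stress. When stress turns such a marker down, the strongest responders escape selection. CD201 behaves that way in mice: four hours after an LPS injection it has fallen markedly, and sorting on it discards responding stem cells.

For that to bias us, though, the stimulus must come before the marker is read. Our donors are untreated, and LPS arrives only once each cell is in its well. From then on I find cells by brightfield, which works whatever happens to their CD201.

So the sort stays, and the ordinary paired design applies. I'll split each mouse's cells between both arms, confirm one cell per well at the start, and compare median division times within each mouse. That gives six biological replicates.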